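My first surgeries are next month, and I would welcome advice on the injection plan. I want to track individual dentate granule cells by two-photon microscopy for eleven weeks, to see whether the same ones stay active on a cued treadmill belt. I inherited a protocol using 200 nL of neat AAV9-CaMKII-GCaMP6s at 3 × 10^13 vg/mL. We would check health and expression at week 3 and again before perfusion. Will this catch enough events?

It probably will, but seizure risk should decide this choice ahead of event yield. That much GCaMP6s in granule cells can produce generalized seizures. They tend to cluster six to eight weeks after injection and then wane, so both of your checks could pass.

First, order GCaMP6f, which misses more small events but only rarely leads to seizures. Avoid jGCaMP8s, which may be worse than your current sensor.

Second, follow several dilutions for eleven weeks in mice with windows, and choose the most dilute one you can track cells with. Should you need GCaMP6s, include a fiftyfold dilution. Expect far fewer seizures there, though whether it images well is unknown.

Third, take a weekly 24–48 hour recording of EEG, EMG and video from these mice and from GFP controls, and review surges in 19–23 Hz power by eye. Imaging alone covers too few hours. Document any mouse that seizes and treat its data separately.

Little has been published on this, so keep the monitoring whichever sensor you use.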